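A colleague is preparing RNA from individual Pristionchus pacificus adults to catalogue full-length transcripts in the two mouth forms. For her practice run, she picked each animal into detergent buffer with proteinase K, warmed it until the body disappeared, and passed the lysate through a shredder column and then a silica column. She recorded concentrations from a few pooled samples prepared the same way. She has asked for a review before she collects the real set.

Bead-mill the intact animals and drop the digestion entirely. In C. elegans, that warm incubation can roughly halve the RNA integrity score without lowering yield, probably because nucleases work while the body slowly dissolves. Her concentrations therefore say nothing about damage, and neither column can mend broken transcripts.

As a starting recipe, she should place each washed animal in 350 µL of RLT containing 1% beta-mercaptoethanol, with a 5 mm RNase-free steel bead. She should run the TissueLyser straight away at room temperature for 2 minutes at 20–30 Hz, reverse the rack, and repeat. After a 3-minute spin at full speed, the supernatant is mixed with an equal volume of 70% ethanol and purified on an RNeasy column.

The support for this comes from limited work on C. elegans, so Pristionchus needs its own pilot. One animal gives too little RNA to assess reliably. She should run three pools of about 30, measure yield by fluorometry, and require an RNA Quality Number of at least 8 by capillary electrophoresis.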